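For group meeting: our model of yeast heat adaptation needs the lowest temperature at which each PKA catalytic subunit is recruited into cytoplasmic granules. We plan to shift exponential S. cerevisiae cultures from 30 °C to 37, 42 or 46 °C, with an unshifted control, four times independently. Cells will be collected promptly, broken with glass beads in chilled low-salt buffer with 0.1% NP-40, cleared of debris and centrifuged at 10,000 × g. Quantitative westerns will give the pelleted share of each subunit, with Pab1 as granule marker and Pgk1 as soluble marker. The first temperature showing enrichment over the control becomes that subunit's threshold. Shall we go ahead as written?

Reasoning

The threshold depends on the pellet reporting granules equally well at every temperature, so that is what I would examine. Four independent shifts should handle ordinary variation, and Pgk1 will reveal unbroken cells or trapped cytosol. Harvesting can itself stress yeast, but prompt collection and an identically handled control make that a smaller worry.

The harder problem is that temperature changes the physical nature of the assemblies as well as their abundance. At 46 °C, yeast forms fairly solid stress granules and aggregates that should survive lysis and sediment. Any foci at 37 °C are likely to be smaller or more dynamic, and could dissolve on dilution into cold detergent buffer or remain in suspension at 10,000 × g. A subunit could therefore be recruited in the cell at 37 °C yet first appear in your pellet at 42 or 46 °C. Replication would simply reproduce that error.

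Would Pab1 expose it? Probably not, because Pab1 itself becomes much more sedimentable with severe heat. It could validate the preparation at 46 °C, while its absence from the 37 °C pellet would look like a reasonable negative. It also cannot vouch for Tpk foci of a different composition. The unshifted control does not help here, since dissolved granules and absent granules give the same blot. Conversely, a heat-damaged subunit could pellet at 46 °C without joining a granule.

I think there is a substantial risk that this design measures when each subunit becomes stably insoluble, most likely overestimating the recruitment temperature, though I cannot say which Tpk would be affected. I would not go ahead as written. Keep the temperature series, but assign thresholds by imaging functional, endogenously tagged Tpk1, Tpk2 and Tpk3 in live cells held at temperature, using a monomeric fluorophore and the same exposure time to heat. The westerns can then tell the model, separately, when those assemblies become stable enough to pellet.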